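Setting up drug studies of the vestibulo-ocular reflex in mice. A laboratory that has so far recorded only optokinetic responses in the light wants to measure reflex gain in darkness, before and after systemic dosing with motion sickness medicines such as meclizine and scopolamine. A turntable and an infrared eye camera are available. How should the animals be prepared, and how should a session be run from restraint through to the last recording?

Implant a headpost, allow a week's recovery, and habituate for three days. Pilot pupil control first, because darkness dilates mouse pupils beyond reliable tracking. The usual remedy is 1 to 2 percent pilocarpine 15 minutes beforehand, but scopolamine blocks its receptors, and meclizine may do so weakly. Add brimonidine 0.2 percent/timolol 0.5 percent (Combigan) to weaken the adrenergic dilator, trying 1 to 2 microlitres five minutes before pilocarpine. Use both in every session, including baselines and controls, and watch for sedation. If tracking fails, use an implanted eye magnet.

Restrain the mouse with its head centred over the axis, pitched about 30 degrees nose down. Calibrate across pupil sizes, exclude light leaks, and record 30 cycles each at 0.2, 0.5 and 1 Hz, peaking at 20 degrees per second.

Inject drug or vehicle, then recalibrate and repeat at 30 and 60 minutes, logging pupil diameter and maintaining alertness with brief sounds. Finish with an optokinetic run, and counterbalance treatments a week apart.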